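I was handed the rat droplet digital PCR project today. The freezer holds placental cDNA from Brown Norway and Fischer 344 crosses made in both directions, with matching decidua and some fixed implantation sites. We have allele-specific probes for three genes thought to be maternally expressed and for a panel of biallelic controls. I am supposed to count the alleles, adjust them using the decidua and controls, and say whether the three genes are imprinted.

Droplets will count molecules precisely, but they cannot tell me which animal made them. If the dam supplies half of a biallelic gene's transcripts, I will read (1 + 0.5)/2, or 75% maternal, in both crosses.

I can take the difference in Brown Norway share between crosses and subtract c × r, with r being decidual over placental expression and c fitted from the controls. That assumes the stowaway cells resemble average decidua, though. Mine will come from the thin layer against invading trophoblast, whose special transcripts are swamped in the reference. The controls could land perfectly on 50:50 while my targets stay badly undercorrected. A low r would not reassure me.

So I will start with the fixed sites and hybridize probes for all three RNAs alongside a trophoblast marker. Any signal in neighboring maternal cells means I cannot interpret that gene's tissue ratio, even if trophoblast also lights up.

The real answer needs fresh material. I will request trophoblast cultures from both crosses, verify their fetal genotype, and run the same droplet assays. Until then, I can report tissue bias, but I will call none of the three imprinted.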